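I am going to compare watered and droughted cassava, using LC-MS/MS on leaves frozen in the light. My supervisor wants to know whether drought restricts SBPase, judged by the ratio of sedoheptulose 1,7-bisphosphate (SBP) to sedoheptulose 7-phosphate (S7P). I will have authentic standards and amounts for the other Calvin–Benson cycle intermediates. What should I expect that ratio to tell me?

I should be ready for it to exaggerate a restriction. In cassava, about half the measured SBP can still be unlabelled after an hour in ¹³CO₂, when other intermediates are heavily labelled. A signal like that cannot all be cycling rapidly, however good my standards are. Its cause is unknown, and I cannot simply halve my values or assume drought leaves the fraction alone.

I'll start by comparing profiles with SBP in and out, trusting whatever holds both ways. The SBPase question needs more, so I'll give ¹³CO₂ to about three leaves per watering regime at growth light and temperature. I'll freeze-clamp in the light at 30 and 60 minutes, and compare SBP, S7P and ribulose 1,5-bisphosphate isotopologues with unlabelled controls.

If SBP keeps up, its total stands. If it alone lags, I'll estimate each active fraction as f ≈ 1 − m₀, with m₀ the fully unlabelled fraction at the plateau. That correction is unproven, so I'll show (SBP × f_SBP)/(S7P × f_S7P) next to the raw ratio for each regime.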